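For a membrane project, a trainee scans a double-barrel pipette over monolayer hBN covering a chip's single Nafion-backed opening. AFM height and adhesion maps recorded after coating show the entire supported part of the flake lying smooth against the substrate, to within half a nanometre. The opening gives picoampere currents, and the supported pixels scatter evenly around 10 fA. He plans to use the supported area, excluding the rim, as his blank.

**1. When would supported crystal make a poor blank?**

It can do so when a wrinkle forms a cavity leading to an electrolyte-backed hole, including one outside the scanned area. Protons may then cross the crystal and move along that cavity, probably in water. The evidence for this is limited, but such pixels would add real transport to the background.

**2. Does that concern apply to this chip?**

It does not. Such wrinkles stand a few nanometres high, and his supported crystal is flat throughout. The AFM was done after coating, so it would have caught wrinkles created by that step. There is no channel to the opening, and his planned blank is right.

**3. How does he finish the analysis?**

He averages the settled end of each dwell and uses the current between the barrels to confirm similar wetting across the map. He then takes the mean of the supported pixels outside the rim and subtracts it from the readings over the opening. The spread of those blank pixels gives his noise level.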